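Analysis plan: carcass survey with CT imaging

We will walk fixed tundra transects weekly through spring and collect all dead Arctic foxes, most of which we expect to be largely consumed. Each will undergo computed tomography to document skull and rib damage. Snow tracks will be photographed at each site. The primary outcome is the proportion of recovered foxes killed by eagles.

Feathers bitten from an attacker can outlast the fatal wounds, whereas bone scans can mislead: eagles may leave skulls unpunctured and sever ribs while feeding. Collectors will therefore open each mouth before lifting the carcass, photographing and saving feathers for identification. After scanning, we will skin the upper neck and shoulders. Hemorrhagic talon wounds will count as eagle kills. Eagle feathers inside the mouth, without evidence of another killer, will count as probable kills, reported separately. Their absence will exclude nothing. Because these criteria are unvalidated, we will compare assignments with the track photographs.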